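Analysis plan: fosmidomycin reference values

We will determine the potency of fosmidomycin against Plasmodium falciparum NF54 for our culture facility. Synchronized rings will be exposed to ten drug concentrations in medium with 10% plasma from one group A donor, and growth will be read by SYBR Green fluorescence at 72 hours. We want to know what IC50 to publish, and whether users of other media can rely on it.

Estimates will be specific to each medium. Salvaged plasma lipid partly protects NF54 from fosmidomycin, and removing it cuts the IC50 to around a third, so one unqualified figure would mislead users.

Each of three runs will pair 10% whole with 10% delipidated plasma from our donor, sharing red cells and readout. We will solvent-extract 20 mL of plasma and dialyze it overnight against 5 L of 0.9% saline. The delipidated medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.

Curves will be normalized to their own medium's drug-free controls. The primary outcome will be the whole-plasma IC50 divided by the delipidated-plasma IC50 within each run.

Ratios consistently above one, with similar drug-free growth, will lead us to publish both IC50s. We will interpret that as dependence on the medium, without naming a lipid or ruling out processing. If the IC50s agree within assay error, we will retain our usual medium for this lot.

Neither delipidated plasma nor AlbuMAX I will be described as salvage-free. Every value will carry its lipid source, lot and concentration, and different media will never be pooled.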